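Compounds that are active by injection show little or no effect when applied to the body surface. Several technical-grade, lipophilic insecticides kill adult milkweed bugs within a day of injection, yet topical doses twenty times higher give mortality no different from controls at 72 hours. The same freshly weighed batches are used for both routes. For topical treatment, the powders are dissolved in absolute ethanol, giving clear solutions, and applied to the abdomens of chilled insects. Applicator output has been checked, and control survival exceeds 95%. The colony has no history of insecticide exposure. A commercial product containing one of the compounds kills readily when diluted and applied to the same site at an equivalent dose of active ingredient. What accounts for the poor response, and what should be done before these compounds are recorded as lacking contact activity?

The likeliest cause is ethanol used without a surfactant. It dissolves the compounds, but can leave them stranded on the waxy epicuticle as it evaporates. Injection bypasses that barrier, and the commercial product supplies solvents and surfactants that help cross it. That product also shows that at least one of your compounds has contact activity.

Before changing solvent or raising the dose, add 0.01% (v/v) Tween-80 to the ethanol for every dose and its control. A trace of nonionic surfactant can make an apparently inactive compound kill, probably by improving spreading and uptake. The benefit and best level are uncertain for milkweed bugs, so check by applying 1 µL per adult to the same site at 1, 5 and 20 times the effective injected dose. Use about 30 bugs per dose and score daily to 72 hours. Start with the compound in the commercial product, and compare these treatments side by side, with a blank for each vehicle:

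- Apply the technical material in ethanol to reproduce the failure.
- Apply it in ethanol with Tween-80. Restored kill identifies the vehicle as the problem.
- Apply the commercial product as the positive control.

For a quick clue, watch a few applications under a dissecting microscope. A white deposit suggests crystallization, while beading or runoff means the dose is being lost. Chill only briefly and keep the bugs dry, since condensation can precipitate lipophilic compounds.

If kill remains poor, try acetone, alone and with about 5% light mineral or vegetable oil. If only the oil mixture works, the compound was probably crystallizing before it could penetrate. Then try butanone, which evaporates more slowly, or the manufacturer's blank formulation if you can get it. For compounds that still fail in a proven vehicle, apply a sublethal dose of piperonyl butoxide an hour beforehand, because oxidative metabolism can keep pace with slow uptake.

Record a compound as lacking contact activity only after it fails with surfactant present, in a vehicle that makes your reference compound work, and state the vehicle, site and highest dose. For now, the results support only "inactive when applied in ethanol alone."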